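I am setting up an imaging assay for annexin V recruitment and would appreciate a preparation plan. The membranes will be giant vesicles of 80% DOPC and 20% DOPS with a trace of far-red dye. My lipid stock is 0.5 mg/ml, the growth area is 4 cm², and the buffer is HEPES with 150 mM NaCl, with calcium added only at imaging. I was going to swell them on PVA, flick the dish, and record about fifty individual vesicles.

Replace the flick with gentle pipetting, and keep the lipid deposit light. In 150 mM NaCl, DOPC swells into tightly packed domes that remain joined to the film. Jolting the dish sheds them as clusters, which would leave you few individual membranes to record. Even brief sonication is a poor alternative, because it yields smaller vesicles carrying tubules and debris.

This advice comes from qualitative observations of DOPC. Your charged mixture may behave differently, so the plan ends with a check.

1. Spin coat 5% PVA (molecular weight about 145,000) onto plasma-cleaned coverslips, and dry them for 30 minutes at 50°C.
2. Apply the lipid uniformly at a starting load of 1.3 µg/cm², leaving the vesicles room to grow apart. The volume in µl equals 1.3 times the area in cm², divided by the concentration in mg/ml. Yours is 1.3 × 4 ÷ 0.5, or 10.4 µl.
3. Keep the coverslips under vacuum for two hours or more, then hydrate in 1 ml of calcium-free buffer for about an hour, starting at room temperature.
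4. Inspect the film plane and a plane a few micrometers above it to distinguish crowded domes from separate spheres.
5. Without bumping the dish, gently pipette 200 µl up and down just over the film.
6. Treat the imaging chamber with 3 mg/ml beta-casein for five minutes to prevent rupture, then bring the vesicles over with a cut tip.
7. Before adding calcium or annexin, look for single vesicles around 10–100 µm across with no visible defects. Lower the load if they are bunched, and soften your handling if they are small or contain tubules.

On the first run, grow parallel chambers, tapping one and pipetting the other. Count single, clustered and defective vesicles after transfer to establish which harvest suits your mixture.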